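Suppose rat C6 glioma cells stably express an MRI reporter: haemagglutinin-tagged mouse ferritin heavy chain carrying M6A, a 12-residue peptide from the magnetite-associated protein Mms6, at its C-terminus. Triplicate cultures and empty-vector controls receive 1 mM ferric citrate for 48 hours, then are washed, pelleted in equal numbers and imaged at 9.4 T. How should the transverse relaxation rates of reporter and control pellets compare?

Transverse relaxation in these pellets responds mainly to the amount of iron present and to its mineral form and clustering. Additional heavy-chain ferritin captures labile iron and prompts compensatory uptake, so reporter cells should accumulate more mineralised iron.

The fusion could remove that advantage if it prevented assembly or filled the cavity. The C-termini face inward, but 24 twelve-residue peptides occupy roughly 40 nm³ of a cavity of about 270 nm³. Iron enters through the threefold channels and is oxidised within the helical bundles, away from the attachment site. Ferritin generally tolerates short C-terminal additions, and co-assembly with endogenous subunits would ease crowding, so a serious loss of storage is unlikely.

Endogenous ferritin and residual surface-bound iron will also raise relaxation. Both groups receive identical loading and washing, however, so an inactive reporter would give similar rates in the two. This background would conceal the reporter only if it dwarfed the added storage, which is unlikely with sustained overexpression and abundant iron.

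Reporter pellets should therefore show a higher R2, meaning a shorter T2 and a darker appearance on T2-weighted images, than empty-vector pellets. Attributing any of that increase specifically to M6A would require a comparison with ferritin lacking the peptide.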